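A product of the right mass can persuade an enzymologist that she has the right molecule. Yet when an iron-dependent enzyme makes a ring containing an oxygen–oxygen bond, the extra iron routinely added can leave an isomer in its place, probably by breaking that bond. Conditions chosen to help one reaction can quietly drive another.

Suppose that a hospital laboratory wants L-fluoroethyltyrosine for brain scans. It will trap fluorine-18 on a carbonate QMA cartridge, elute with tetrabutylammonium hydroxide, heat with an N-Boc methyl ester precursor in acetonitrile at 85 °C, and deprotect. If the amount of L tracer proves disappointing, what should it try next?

Here too, a sensitive molecule meets a helper with more than one ability, and whatever else that helper makes comes out of the desired product. Base stands in for the iron, probably removing the hydrogen that fixes the amino acid's handedness. The isomer is the mirror-image D form, so expect a nearly even mixture, which an ordinary column would report as pure tracer.

The enzymologist can omit her supplement, but base is harder to banish. Even neutral tosylate picks it up from the cartridge, and barely protects this precursor. Conditioning with bicarbonate makes the aqueous eluate more basic than a water rinse does.

The next thing to change is therefore the precursor. The evidence is limited, but an N-Boc tert-butyl ester gives roughly 70–80% enantiomeric excess, while an N-trityl tert-butyl ester can exceed 99% even with hydroxide, probably helped by its bulk. Order the trityl compound, confirm that a chiral column separates a racemic standard, and measure the excess before and after labeling.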